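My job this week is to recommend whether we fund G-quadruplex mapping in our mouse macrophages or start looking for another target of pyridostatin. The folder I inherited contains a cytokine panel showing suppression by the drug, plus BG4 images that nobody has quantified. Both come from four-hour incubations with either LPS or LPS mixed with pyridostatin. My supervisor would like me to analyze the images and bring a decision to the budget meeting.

Macrophages receiving LPS and pyridostatin together can show baseline BG4 staining while their cytokine response is strongly inhibited. Earlier LPS can block the rise as well. Every image in this folder involves LPS, so finding no difference would give me no grounds to abandon quadruplexes.

What I'm missing is the drug by itself. I'll plate the same line, leave it unstimulated, and apply vehicle or the panel's dose for four hours. Then I'll express average BG4 per nucleus as a fold change over vehicle, separately for three independent repeats. A reproducible increase keeps the mapping proposal alive, although it won't prove the cytokine mechanism. Since this behavior hasn't been established across macrophage lines, I'll run the two inherited conditions alongside.

The same issue affects what we would map. Co-treatment can also flatten quadruplex recovery at a promoter, so an expensive new assay could repeat the false negative. I'll budget for drug-only and vehicle samples, plus four-hour pretreatment with each before LPS, with fresh cytokine measurements. My recommendation will wait for the unstimulated stain.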